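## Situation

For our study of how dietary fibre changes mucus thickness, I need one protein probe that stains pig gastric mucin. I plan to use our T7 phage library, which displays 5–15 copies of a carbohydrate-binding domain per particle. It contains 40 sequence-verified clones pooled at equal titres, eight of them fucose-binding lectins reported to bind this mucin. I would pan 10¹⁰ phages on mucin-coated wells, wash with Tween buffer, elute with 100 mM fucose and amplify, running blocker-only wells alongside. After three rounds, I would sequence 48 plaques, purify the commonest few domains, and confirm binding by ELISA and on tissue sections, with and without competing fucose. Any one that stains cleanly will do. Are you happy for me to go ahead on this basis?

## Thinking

The step your plan depends on most is that free fucose will release bound phages. With 5–15 domains per particle and densely glycosylated mucin, a phage can hold on at several points, so the tightest binders might stay in the well while weaker ones are collected.

For that to defeat you, though, it would have to happen to essentially all eight candidate lectins. Fucose at 100 mM is far above the usual micromolar to low millimolar dissociation constants of such proteins, and it should block rebinding as individual contacts open. Each clone also starts at about 250 million particles, so even inefficient release leaves plenty to amplify. You might lose the strongest binder, but you do not need the strongest.

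Faster-growing clones could distort the pool over three rounds. However, a fifth of your library is already expected to bind, and specific elution favours those clones every round. Your blocker-only wells will show whether recovery depends on mucin, and 48 plaques are ample for finding the common survivors among 40 known clones.

A domain might also bind well when displayed in many copies and poorly once purified, or recognise coated mucin but fail on fixed tissue. Those are real possibilities for an individual candidate, but you are taking several forward and testing the purified proteins in the application itself. Fucose competition then checks that the staining comes from sugar recognition.

Finally, fibre could alter mucin fucosylation. That would matter greatly if you were treating brightness as the amount of mucus, but thickness depends on locating the edges of the layer. Pig gastric mucin is known to be heavily fucosylated, and nothing you describe suggests that the signal would disappear.

None of these objections is strong enough to change a search for one working probe, and I think you are likely to find one. Yes, I am happy for you to go ahead as written.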